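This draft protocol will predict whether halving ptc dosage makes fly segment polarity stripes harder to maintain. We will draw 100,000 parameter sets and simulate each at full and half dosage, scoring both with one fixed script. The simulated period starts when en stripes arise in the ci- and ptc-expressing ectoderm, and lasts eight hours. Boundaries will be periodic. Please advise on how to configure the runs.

Subjective scoring could favor one genotype, but the fixed script rules that out. The draft does leave open what to do with molecules made before the simulated period. Treating these as absent forces a burst of readjustment, during which a multistable system can settle into a state it would otherwise avoid.

Here, WG would be free to trigger en until the repressor CN accumulated. Maintenance would be underestimated, and because PTC promotes CN formation, a start-up delay might masquerade as a dosage effect.

Do not start ci, ptc or their proteins at zero, which can shrink the success fraction some sixfold. Prepare each parameter set, at each dosage, as follows.

1. Isolate ci, CI, CN, ptc and PTC in one cell, holding EN and HH at zero.
2. Find their steady state with a root finder, checking uniqueness from several guesses.
3. Copy these values into all cells outside the en stripe, including wg cells.
4. In each four-cell repeat, set wg and WG to 1 in one cell, and en and EN to 1 in its posterior neighbor. Leave all remaining values at zero.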